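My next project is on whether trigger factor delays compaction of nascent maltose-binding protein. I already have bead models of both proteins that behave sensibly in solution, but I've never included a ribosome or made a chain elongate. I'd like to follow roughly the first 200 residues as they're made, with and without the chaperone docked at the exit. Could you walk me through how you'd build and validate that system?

I'd grow the chain from a rigid cutout of the E. coli large subunit, adding trigger factor only once that works. Take a structure with a P-site tRNA, keep the tunnel walls and a generous surface around the exit, and use three or four beads per nucleotide. Give the ribosome excluded volume and screened electrostatics, with a Debye length near 1 nm.

Restrain the newest residue at the P-site, then add the next bead, move the restraint to it and minimize locally. For a Cα model, start with Langevin dynamics at 310 K, 0.05 per picosecond friction and 10 to 15 fs steps. Choose the dwell time to preserve the experimental ratio of folding time to elongation time, taking 10 to 20 residues per second for translation. This often means several simulated nanoseconds per residue. The dwell must also let the chain diffuse down the tunnel, or residues can crowd together and form artificial contacts. Decide now whether to include the 26-residue signal peptide, and remember that the tunnel hides about 30 residues.

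Dock trigger factor on uL23 by aligning it to a structure of its ribosome-bound binding domain, and restrain only that anchor. Its attraction to the chain is your most consequential parameter, and good behavior in isolation doesn't validate it. Tune a hydrophobic attraction against measured substrate affinities, then bracket it with weaker and stronger values.

Before production, check that the chain never crosses the tunnel wall, emerges at roughly 30 to 40 residues, and contacts trigger factor at lengths consistent with published crosslinking. The safe dwell probably depends on friction and tunnel shape, so also grow the first 60 or so residues ten times more slowly, and lengthen your dwell if mean native contacts differ at equal chain length. Then run about 50 trajectories each with no chaperone, the full chaperone and a purely repulsive one, which separates binding from confinement. Compare radius of gyration and contacts for the same emerged segments, bootstrapping over trajectories.

Both MBP domains are discontinuous in sequence, so neither is complete at 200 residues, and a native-only model may miss collapse unless you add weak nonnative attractions. Finally, run stalled chains every 20 residues. If the difference persists there, trigger factor shifts the equilibrium, whereas a difference only during growth indicates a kinetic delay.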